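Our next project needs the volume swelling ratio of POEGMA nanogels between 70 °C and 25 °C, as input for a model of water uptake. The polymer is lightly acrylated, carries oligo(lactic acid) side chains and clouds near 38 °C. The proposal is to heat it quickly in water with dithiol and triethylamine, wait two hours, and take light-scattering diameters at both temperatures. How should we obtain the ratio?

A ratio taken straight from that preparation would compare hot aggregates with dissolved polymer. Heating this mixture in water produces convincing particles of roughly 150 nm, but they come apart at 25 °C, leaving no swollen gel to measure. First make particles that remain intact.

1. Prepare a solution of 0.5 mg polymer, 97 µL of 2,2′-(ethylenedioxy)diethanethiol stock (0.97 g/L in THF) and catalytic triethylamine in 1 mL THF. Introducing all three from this solvent gives particles that outlast cooling, probably held by thiol-acrylate bonds.
2. Prepare a matching solution without dithiol and treat it identically. It will show whether survival depends on the crosslinker.
3. Warm 3 mL of pure water to 70 °C for each solution. Exclude salt, which enlarges the particles and can leave a lasting precipitate even from uncrosslinked polymer.
4. Feed each solution into its water drop by drop under vigorous stirring. Use vented vessels in a fume hood, because THF is flammable and boils below this temperature.
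5. Keep both at 70 °C for two hours, so that the THF evaporates in the first hour and heating continues through the second.
6. Measure size and scattering intensity in pure water at 70 °C, at 25 °C and after reheating. A usable batch expands and contracts again while its control dissolves. The hot reading alone cannot separate gels from temporary aggregates.
7. For a batch that passes, calculate Q = (diameter at 25 °C / diameter at 70 °C)³, since volume scales with the cube of diameter. Expect the diameter to nearly triple, putting Q somewhat below 27.
8. Give the modellers Q as an apparent hydrodynamic volume ratio, because the particles are clustered and their hot state is not dry polymer. Use only values from batches that pass step 6.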